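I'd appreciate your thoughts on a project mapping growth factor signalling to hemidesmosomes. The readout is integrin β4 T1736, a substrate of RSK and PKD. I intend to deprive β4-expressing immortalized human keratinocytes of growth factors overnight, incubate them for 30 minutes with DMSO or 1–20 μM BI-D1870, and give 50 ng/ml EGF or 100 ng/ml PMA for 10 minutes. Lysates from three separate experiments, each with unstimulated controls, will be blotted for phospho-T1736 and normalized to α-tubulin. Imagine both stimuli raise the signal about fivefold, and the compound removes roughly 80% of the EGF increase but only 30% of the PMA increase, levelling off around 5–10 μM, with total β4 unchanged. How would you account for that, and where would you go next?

With baseline set at 1, each stimulus adds 4 units. BI-D1870 removes about 3.2 after EGF but only 1.2 after PMA, leaving signals of 1.8 and 3.8.

Could PMA simply activate more RSK than the compound can block? Cellular ATP shifts its nanomolar potency into the micromolar range, but insufficient inhibition should keep improving towards 20 μM. The plateau argues against that, and the EGF result shows that 30 minutes allows adequate entry. Off-target inhibition is possible at the upper doses, although general kinase suppression would hardly spare 70% of the PMA response.

The likeliest account is that EGF acts mainly through ERK and RSK, whereas PMA also recruits a resistant kinase, probably PKD downstream of PKC. The 30% need not be RSK's exact share, since either kinase may compensate at a shared site. The next step is to combine 5 μM BI-D1870 with a PKD inhibitor such as CRT0066101, monitoring PKD autophosphorylation, and then confirm with RSK1/2 and PKD isoform knockdowns. MEK inhibition should largely remove the EGF response, PKD inhibition should preferentially reduce the PMA response, and combined RSK and PKD blockade should bring both near baseline.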